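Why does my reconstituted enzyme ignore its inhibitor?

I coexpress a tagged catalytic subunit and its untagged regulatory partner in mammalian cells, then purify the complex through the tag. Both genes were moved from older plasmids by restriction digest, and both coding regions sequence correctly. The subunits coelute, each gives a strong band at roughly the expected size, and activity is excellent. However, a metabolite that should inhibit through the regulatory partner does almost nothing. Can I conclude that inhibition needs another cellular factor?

Best answer: First establish that the regulatory subunit has its N-terminus. A restriction transfer can carry a few old bases in front of a correct coding region, and these may shift initiation to an internal methionine. The shortened protein can become the main product and assemble normally while losing its regulatory function. Neither coding-region sequencing nor purification through the partner would catch this.

1. Find the early in-frame methionines. Starting at residue n removes about (n − 1) × 0.11 kDa, so a start at residue 13 costs only 1.3 kDa.
2. Remove inherited upstream bases by default. Choose another restriction site, or amplify with a forward primer containing only a clamp, the cloning site, a Kozak element and the beginning of the coding region.
3. Keep the native second residue and leave the N-terminus untagged. Even the alanine often introduced during Kozak optimization can damage regulation.
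4. Make a control that deliberately starts at the internal methionine. Sequence both new plasmids from the promoter through the downstream junction.
5. Run both purified complexes beside your old preparation on a gel that resolves 1–2 kDa. Intact protein should give one band above the control. A doublet or a matching band suggests truncation, and the strongest band may be the wrong product. Settle doubts by mass spectrometry or N-terminal sequencing.
6. Measure specific activity and inhibitor dose response for the enzyme alone, the intact complex and the truncated complex. If the supposedly intact complex behaves like both controls, investigate the construct before claiming that regulation is absent or collecting structural data.

The recloning and the truncated control matter most, because "roughly the expected size" cannot reveal such a small loss. Evidence for this effect is limited, downstream initiation is an inferred explanation, and many leaders are harmless. These comparisons will show whether yours is.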